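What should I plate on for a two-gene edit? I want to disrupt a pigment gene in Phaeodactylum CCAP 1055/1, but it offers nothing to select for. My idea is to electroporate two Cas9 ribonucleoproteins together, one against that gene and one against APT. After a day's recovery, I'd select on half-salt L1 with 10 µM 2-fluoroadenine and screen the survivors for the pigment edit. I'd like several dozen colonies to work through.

Put 5 µg/ml adenine in those plates along with the 10 µM 2-fluoroadenine. Every candidate for your pigment edit must first come through selection as a fresh APT knockout, and the drug alone will cost you nearly all such colonies, leaving little to screen.

Don't be put off by adenine's inhibition of wild-type growth, or by the knockouts' lack of the salvage enzyme. It greatly increases the resistant yield despite both. Spread the cells on the supplemented agar after their recovery day, allow about two weeks, and genotype both loci.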